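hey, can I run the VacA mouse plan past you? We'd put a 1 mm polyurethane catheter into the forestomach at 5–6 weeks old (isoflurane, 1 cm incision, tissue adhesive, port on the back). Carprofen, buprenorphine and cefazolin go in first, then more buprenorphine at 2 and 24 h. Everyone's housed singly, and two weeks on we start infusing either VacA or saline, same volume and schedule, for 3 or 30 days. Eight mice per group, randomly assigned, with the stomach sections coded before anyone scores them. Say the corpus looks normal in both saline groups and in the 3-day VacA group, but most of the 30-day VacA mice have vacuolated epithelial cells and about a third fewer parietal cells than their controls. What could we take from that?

Let's start with what reading corpus histology relies on: a stomach whose background state is normal. Ours has had surgery, an indwelling catheter and carprofen, which can injure gastric mucosa. But the catheter enters the squamous forestomach, away from the glands we score, and the drugs have had about two weeks to clear. To explain our result, these insults would have to damage the corpus at 30 days in just one randomized arm. The normal, time-matched saline mice make that unlikely, and they also cover age, housing and infusion volume.

Next, counting parietal cells on routine sections relies on their familiar large, pink appearance. Ours may be vacuolated, so could we be failing to recognize them, or counting fewer per field because cells have swollen? We'd have to miss one in three to explain the whole deficit. Vacuolated parietal cells generally keep enough of their size, position and staining to be identified, so that seems a stretch. Counting nucleated H⁺/K⁺-ATPase-positive cells per well-oriented gland would firm up the number.

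Finally, saline controls for the procedure but not for anything else in the protein preparation. A contaminant would have to produce both vacuolation and parietal cell loss. Vacuolation is VacA's characteristic effect, and the gut tolerates luminal protein and endotoxin well, so VacA is much the likelier cause. An inactive VacA control would tighten that attribution.

So we can take it that prolonged intragastric VacA exposure is sufficient, without H. pylori infection, to cause corpus epithelial vacuolation and reduce parietal cells by about a third under this regimen. Three days wasn't enough to produce visible damage. We can't yet separate duration from cumulative dose, say whether the parietal cells died or weren't replaced, or assume that natural infection delivers a comparable exposure.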